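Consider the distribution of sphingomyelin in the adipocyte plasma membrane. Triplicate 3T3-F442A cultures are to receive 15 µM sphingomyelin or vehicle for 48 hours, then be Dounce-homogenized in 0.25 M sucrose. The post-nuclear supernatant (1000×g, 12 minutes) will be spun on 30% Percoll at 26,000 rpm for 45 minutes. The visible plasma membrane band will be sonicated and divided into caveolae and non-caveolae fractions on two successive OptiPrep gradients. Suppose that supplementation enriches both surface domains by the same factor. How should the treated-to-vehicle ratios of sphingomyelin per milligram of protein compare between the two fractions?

The two ratios should be about equal. Caveolae start with more sphingomyelin per milligram of protein, but dividing each fraction by its own vehicle value removes that difference. If caveolae rise from 100 to 150 arbitrary units and non-caveolar membrane from 40 to 60, both ratios are 1.5.

Could intracellular membranes disturb this? They would have to contribute a substantial share of one fraction's sphingomyelin and respond differently to supplementation, or contribute very different amounts of protein in treated and vehicle samples.

The preparation works against that. The low-speed spin removes nuclei, Percoll separates the plasma membrane band from most other organelles, and the OptiPrep gradients further select the buoyant caveolar material. Some carry-over is likely, but nuclear and endoplasmic reticulum membranes are poor in sphingomyelin compared with the plasma membrane. They mainly add protein, lowering the specific content by a similar proportion in both identically processed groups, which cancels in the ratio.

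Golgi and endosomal membranes contain more sphingomyelin, so their effect is worth a rough calculation. Suppose they supplied a tenth of the sphingomyelin in one vehicle fraction and did not respond to treatment at all. A true ratio of 1.5 would be measured as 0.9 × 1.5 + 0.1, or 1.45. If their sphingomyelin instead doubled, it would be 1.55. Either shift is about 3%, smaller than the scatter expected among triplicate fractionations. A convincing false difference would need much heavier contamination or extreme intracellular accumulation, and nothing here points to either.

The straightforward expectation therefore holds. Both fractions should show treated-to-vehicle ratios above one and equal within experimental error, with caveolae remaining the richer in sphingomyelin per milligram of protein.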